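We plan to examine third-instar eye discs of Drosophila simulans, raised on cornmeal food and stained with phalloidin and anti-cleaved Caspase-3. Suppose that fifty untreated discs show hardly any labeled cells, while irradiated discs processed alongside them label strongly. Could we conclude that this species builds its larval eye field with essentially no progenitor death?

That argument asks a large, induced signal to guarantee that a modest, natural one would have been visible. A method can succeed at one and fail at the other, however many specimens you inspect. Your irradiated discs would establish that the staining worked, but you might still be mistaking an antibody's blind spot for a trait of the species.

In *D. melanogaster*, Caspase-3 can leave normal discs almost unmarked where anti-cleaved Dcp-1 shows apoptotic progenitors just anterior to the furrow. That band is inconsistent between labs, for no known reason, and I can only suspect a similar gap in *simulans*.

Check by staining untreated siblings for Dcp-1, initially at 1:200, and examining confocal stacks immediately ahead of the furrow. Specific labeling there would overturn your conclusion. If those discs are nearly blank too, death remains possible, and you should state only that little apoptosis was detected with either marker under your conditions.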